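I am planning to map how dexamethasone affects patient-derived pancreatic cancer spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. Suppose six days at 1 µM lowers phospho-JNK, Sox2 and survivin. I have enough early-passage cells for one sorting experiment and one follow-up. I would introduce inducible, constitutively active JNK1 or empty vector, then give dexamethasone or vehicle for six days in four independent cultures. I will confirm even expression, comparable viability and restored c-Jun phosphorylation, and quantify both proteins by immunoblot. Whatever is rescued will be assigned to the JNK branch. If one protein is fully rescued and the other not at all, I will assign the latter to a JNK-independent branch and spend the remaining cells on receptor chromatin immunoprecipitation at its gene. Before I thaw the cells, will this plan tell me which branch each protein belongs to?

A rescue would be fairly easy to interpret. With even expression and comparable viability, a protein's return is unlikely to reflect a few surviving or strongly expressing cells. The inducer could have effects of its own, since doxycycline can inhibit mitochondrial translation and mifepristone blocks the very receptor you are studying. But a doxycycline system, dosed equally in every arm, lets the empty-vector cultures show whether the dexamethasone response is intact. Rescue would then mean that active JNK1 is sufficient to overcome the suppression.

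Your follow-up, though, depends on a failure to rescue. What would that exclude? These cells contain both JNK1 and JNK2, and phospho-JNK antibodies recognise the activation site in both, so dexamethasone may well be turning down two kinases while you restore one. They overlap considerably, but they are not interchangeable for every substrate. Restored c-Jun phosphorylation cannot close this gap, because JNK1 can produce it whether or not any JNK2-specific function has recovered.

Suppose Sox2 responds to JNK1 while survivin needs JNK2. Sox2 would return fully, survivin would stay low, and every check would pass in all four cultures. You would call survivin JNK-independent and spend your last cells looking for the receptor at its gene. Finding nothing would leave you without a mechanism, while finding incidental binding could persuade you of the wrong one. I cannot say that the isoforms divide the work this way in your spheres, but nothing you have excludes it, and it produces exactly the pattern you intend to act on.

As written, then, the plan cannot assign the unrescued protein. Add an inducible, constitutively active JNK2 arm to the same sort, with the same checks, even if each culture must be smaller. Reserve the chromatin immunoprecipitation for a protein that neither isoform restores. That would be a reasonable candidate for direct receptor control, though I would describe it as not rescued by either kinase alone, since it could need both or be suppressed by two routes at once.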